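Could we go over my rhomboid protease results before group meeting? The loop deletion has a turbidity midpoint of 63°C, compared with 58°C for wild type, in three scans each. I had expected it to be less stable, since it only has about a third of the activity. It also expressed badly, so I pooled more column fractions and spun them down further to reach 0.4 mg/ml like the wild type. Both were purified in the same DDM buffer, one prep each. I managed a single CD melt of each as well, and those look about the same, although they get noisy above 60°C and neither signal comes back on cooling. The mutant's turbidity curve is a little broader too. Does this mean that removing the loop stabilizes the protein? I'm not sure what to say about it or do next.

You can't call it stabilized yet, because the mutant probably contains more DDM. Concentrators retain DDM micelles, and extra detergent can delay and broaden aggregation, and may lower activity too. The CD shows no obvious stabilization, though single noisy, irreversible melts can't exclude it. Alternatively, losing a sticky loop could reduce aggregation without strengthening the fold.

At group meeting, I'd say: "The mutant aggregates 5°C later in one prep, but detergent wasn't matched, and the scans are technical replicates."

Estimate the mutant's maximum DDM from its concentration factor, bring wild type up to that, and repeat turbidity and activity. A shift towards 63°C would implicate detergent. Then compare fresh preps, ideally three each, eluted from small affinity columns in identical buffer without concentrating. If the gap survives, measure the fraction of activity remaining after ten minutes at each of several temperatures.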